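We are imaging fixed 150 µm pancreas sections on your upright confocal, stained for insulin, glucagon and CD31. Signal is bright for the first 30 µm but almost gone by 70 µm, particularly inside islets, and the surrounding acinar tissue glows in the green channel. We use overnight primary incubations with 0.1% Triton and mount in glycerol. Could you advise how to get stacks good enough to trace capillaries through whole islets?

Your main limit is probably antibody penetration into the dense islets, compounded by light scattering. To check, cut across a stained section and image the cut face. A dark center means poor penetration, whereas even staining points to the optics.

For the next batch, I would make these changes:

- Stain sections free floating. Block overnight in 5% donkey serum with 0.3 to 0.5% Triton, then rock at 4°C for three days in primaries and two in secondaries, with long washes. If insulin still forms a bright rim, increase that antibody's concentration, since abundant antigen depletes it.
- Clear overnight in RapiClear or a similar medium, mounting with a spacer. If islets remain opaque, try CUBIC on a spare section, checking that CD31 survives.
- Put CD31 in far red, glucagon in red and insulin in green, where its strong signal can overcome acinar autofluorescence. An unstained section will confirm the glow's source.
- Match the objective's immersion to the mountant and allow at least 200 µm working distance. Start at one Airy unit with 1 µm steps, increasing laser power with depth.

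Many islets are wider than 150 µm, so select those with acinar tissue above and below them. That favors small islets, so move to 300 µm sections with longer incubations if you need the large ones.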